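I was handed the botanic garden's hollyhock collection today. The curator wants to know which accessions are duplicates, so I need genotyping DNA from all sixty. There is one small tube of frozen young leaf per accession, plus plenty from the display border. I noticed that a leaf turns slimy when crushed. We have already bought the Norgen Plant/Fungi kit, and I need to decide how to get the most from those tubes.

My instinct is to leave scarce tissue longer at 65°C, but that only addresses release. The DNA also has to stick to the column. This is a CTAB kit, and heat might dissolve more of that slime and spoil binding. The mechanism is a guess, but unheated lysis can give eudicot crops around one and a half to three times the yield. I cannot assume that for hollyhock, since Arabidopsis seems indifferent and grasses may prefer heat.

I will grind ten border leaves separately while frozen and weigh two 60 mg portions from each. Every portion gets 500 µL Lysis Buffer L, 1 µL RNase A and 20 seconds of vortexing. One partner sits at about 25°C for ten minutes, and the other spends that time at 65°C. I must avoid our chilly window bench, where CTAB could precipitate. Both then follow the remaining kit steps.

If the unheated partners give higher fluorometer readings, with A260/A230 at least as good and intact gel bands, the collection goes through without heat.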